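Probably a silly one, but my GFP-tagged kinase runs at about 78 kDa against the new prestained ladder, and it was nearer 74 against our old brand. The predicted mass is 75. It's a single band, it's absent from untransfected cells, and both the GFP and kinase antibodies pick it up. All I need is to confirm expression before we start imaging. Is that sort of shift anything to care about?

No, that shift is nothing to worry about, and you can go ahead with imaging. A single band near the predicted mass, absent from untransfected cells and recognised by both antibodies, is good confirmation that the full-length fusion is expressed.

Prestained ladders give only approximate sizes, because the attached dye changes how each marker migrates, and manufacturers use different proteins, dyes and calibrations. Even the same ladder can have different apparent sizes in Tris-glycine and Bis-Tris gels. A 4 kDa difference at this size is about 5%, which is ordinary between brands, and your two estimates fall on either side of the prediction.

There is no need to repeat the blot. Save the uncropped image, note the ladder and gel type, and describe the band as running at approximately 75 kDa. For future blots, use the manufacturer's size chart for your buffer system. If you ever need to compare old and new results closely, run both ladders side by side on a gel you were doing anyway.

For the first imaging session, I would look at cells about 24 hours after transfection and bring an untransfected well to judge autofluorescence. A well expressing GFP alone is also useful, since it shows what untargeted signal looks like in your cells. Choose the dimmer cells that still give a clear image, because strong overexpression can mislocalise a kinase or change cell shape, and keep the acquisition settings the same for any samples you plan to compare.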